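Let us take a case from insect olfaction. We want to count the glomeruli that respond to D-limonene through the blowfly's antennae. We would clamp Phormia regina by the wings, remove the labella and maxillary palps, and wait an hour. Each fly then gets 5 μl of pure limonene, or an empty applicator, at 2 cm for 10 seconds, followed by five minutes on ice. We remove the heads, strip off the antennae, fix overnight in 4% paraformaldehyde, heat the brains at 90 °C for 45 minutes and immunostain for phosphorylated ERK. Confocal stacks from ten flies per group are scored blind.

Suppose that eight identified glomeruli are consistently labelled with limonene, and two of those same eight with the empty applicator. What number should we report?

I first ask what else could switch on ERK. Clamping, surgery, chilling, room odours and fixative vapour all might, and heating could affect background staining. Both groups share these steps, though. To create six extra glomeruli consistently, one would have to act selectively on the limonene flies, and I see no likely reason for that. Limonene lingering during chilling would lengthen the exposure, but would still be the intended stimulus. With the palps and labella removed, the antennae are the reasonable route, and stripping them off later affects both groups alike.

Does the background really cancel, then? It does for identifying the six, but labelled versus unlabelled scoring cannot tell me whether the two shared glomeruli also respond. They could be activated by handling alone, or by both handling and limonene. I would need a reproducible intensity increase over the blank to count them.

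I would report six glomeruli with limonene-dependent pERK labelling under this exposure to the pure odorant. I would add that eight were labelled in total, of which two also labelled with the empty applicator and so cannot be assigned to limonene.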